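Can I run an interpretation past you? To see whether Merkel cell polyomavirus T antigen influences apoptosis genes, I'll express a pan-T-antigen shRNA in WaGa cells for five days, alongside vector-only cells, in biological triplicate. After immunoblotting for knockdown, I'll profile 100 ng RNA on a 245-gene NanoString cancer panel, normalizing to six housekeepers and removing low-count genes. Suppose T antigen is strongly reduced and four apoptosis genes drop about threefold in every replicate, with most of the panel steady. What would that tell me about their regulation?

The shRNA does more than remove T antigen: its seed sequence can repress other transcripts, and vector-only cells don't control for that. However, seed effects are usually below twofold, so four threefold drops are more readily explained by losing a protein these cells depend on. A second hairpin or shRNA-resistant rescue would confirm this.

Delivery, selection or dying cells could also disturb expression. Provided both arms are handled alike, the vector control covers the first two, while a mostly steady panel argues against general RNA loss or a threefold housekeeper shift.

The knockdown itself also releases RB and arrests WaGa cells. Five days is ample for proliferation-linked transcripts to fall, including some annotated as apoptosis genes, such as BIRC5. That would be a real downstream effect, but it limits what you can say about mechanism.

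I would conclude that T antigen probably maintains the levels of these four transcripts, directly or indirectly. The result doesn't establish promoter regulation or altered apoptosis, and it can't separate large from small T because the hairpin removes both. If the four are E2F or cell-cycle targets, arrest is the likeliest route, which you can test by comparing cells arrested independently of T antigen.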